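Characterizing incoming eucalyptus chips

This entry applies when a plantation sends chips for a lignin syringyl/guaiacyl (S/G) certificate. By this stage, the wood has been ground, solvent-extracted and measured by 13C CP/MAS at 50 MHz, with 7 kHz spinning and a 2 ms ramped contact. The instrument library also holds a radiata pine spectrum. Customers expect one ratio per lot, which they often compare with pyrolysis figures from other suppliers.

Hardwood S and G signals overlap, and softwood is an imperfect model of the G part. Its extra 153 ppm shoulder is probably why subtracting pine roughly halves S/G and narrows differences, although rankings largely survive.

1. Assign pseudo-Voigt peaks to S (153 ppm) and G (148.5 and 146.5 ppm). Include overlapping neighbors so their intensity is not miscounted.
2. Seed positions and widths from two-dimensional spectra of 13C-enriched wood where available, because starting values influence the answer.
3. Adjust the model gently on a representative lot, limiting shifts to about 0.1 ppm to preserve assignments.
4. Fix everything except amplitudes for all lots. This matters most, because unconstrained peaks exchange area.
5. Divide the S area by the total G area. Both represent two carbons, so no correction applies.
6. Run the procedure about seven times, starting between 90% and 10% Gaussian, to expose fitting sensitivity. Record the mean and standard deviation.
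7. Review residuals for the highest and lowest lots, and compare several with HSQC, because support comes from poplar and laboratories report mixed success.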